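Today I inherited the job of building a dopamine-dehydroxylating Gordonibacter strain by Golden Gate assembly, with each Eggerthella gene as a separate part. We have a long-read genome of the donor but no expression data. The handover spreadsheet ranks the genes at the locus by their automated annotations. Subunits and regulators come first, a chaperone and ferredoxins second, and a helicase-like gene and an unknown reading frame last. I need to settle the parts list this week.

Can I trust that ranking? I cannot, because the bottom two genes belong to the five required accessories, dadhD–H, whereas the top-ranked membrane anchor can be lost. What I really want is everything dopamine switches on there. Lacking expression data, I will compare related clusters to find the boundaries and include everything inside, with native regulation preserved. Borrowing accessory parts is unsafe, as the catechin versions do not serve this enzyme. Only this locus has been dissected, so I will establish activity by LC–MS/MS first and then omit parts individually.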